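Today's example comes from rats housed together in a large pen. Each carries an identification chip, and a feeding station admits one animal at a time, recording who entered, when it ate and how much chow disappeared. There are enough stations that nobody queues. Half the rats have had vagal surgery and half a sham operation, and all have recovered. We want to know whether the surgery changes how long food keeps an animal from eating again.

Notice that these rats come back whenever they please, often before the last meal has cleared. The station weighs only the newest addition. Imagine one rat eating four grams from empty, and another adding one gram to three left over. They are equally full, but if they wait equally long, minutes per gram eaten makes the second look four times as satiated.

So we keep a running balance for each chip, starting at zero after a long pause and assuming square-root emptying. Take the square root of fullness after the last meal, and subtract k times half the gap. Replace any negative answer with zero, square it, and add the new meal. Use one k throughout, whichever best predicts held-out sham intervals, and also try half and one and a half times that value.

Then regress each interval on the fullness at its start, with group, a group-by-fullness interaction and a random intercept per rat, keeping day and night separate. The intercept gives baseline waiting, while the slope gives delay per gram. Remember that vagal surgery can alter emptying, so measure that before claiming changed sensitivity.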